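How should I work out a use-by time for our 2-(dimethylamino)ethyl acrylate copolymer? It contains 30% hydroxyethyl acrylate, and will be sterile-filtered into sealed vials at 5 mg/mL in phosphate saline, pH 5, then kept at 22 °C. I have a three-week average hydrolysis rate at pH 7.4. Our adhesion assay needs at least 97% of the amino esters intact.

Microbial growth is the common concern at room temperature, but sterile filtration and sealed vials cover that.

What concerns me is getting from your number to different conditions. A standard conversion quietly assumes that your material is like those it was worked out on. Physiologists run into this when a chamber temperature that gives one mouse strain a mild fever overheats another. Here the reference strain is the simple ester, whose response to pH would promise you far too long a life.

For your polymer, the step from pH 7.4 to 5 slows hydrolysis roughly 6.5-fold at first and 22-fold later, although there is 250 times less hydroxide. Your average also conceals a fast first day.

Start from the initial pH 5 constant, about 0.016 per day. Your budget, −ln(0.97) or 0.030, gives about 45 hours, less if some esters have already gone. To justify longer, follow release by proton NMR immediately, several times on day one, and daily for a week. Fit separate early and late slopes, charge the budget for the early phase first, and confirm the resulting date with another batch.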